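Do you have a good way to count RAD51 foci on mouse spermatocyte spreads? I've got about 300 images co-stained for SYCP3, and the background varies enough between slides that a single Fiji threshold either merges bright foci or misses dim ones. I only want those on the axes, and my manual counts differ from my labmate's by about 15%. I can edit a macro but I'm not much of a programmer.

I'd use Fiji's Find Maxima inside a SYCP3 mask. It detects peaks by how far they rise above their surroundings, so it tolerates variable background and separates most touching foci.

1. Outline each nucleus and save the ROI. Stage it by SYCP3, with filenames blinded, before looking at RAD51.

2. On a copy of the SYCP3 channel, apply a Gaussian blur (sigma 1 to 2 pixels) and an Otsu threshold. Dilate by about 0.2 µm, since foci often sit slightly beside the axis. Try Li thresholding if faint leptotene axes drop out.

3. Convert RAD51 to 32-bit, make two copies, blur them with sigmas of 1 and 3 pixels, and subtract the second from the first in Image Calculator. This removes uneven background and suits pixels of roughly 0.1 µm.

4. Measure the standard deviation of the filtered image in a focus-free area within the nucleus. Start with a prominence of five times that value, so the same rule adapts to each slide.

5. Run Create Selection on the mask, transfer it to the filtered image with Restore Selection, and run Find Maxima with Count as the output. Save a point overlay too, for checking.

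Tune the multiplier on 15 to 20 nuclei spanning your slides, stages and genotypes, then fix it. A 15% difference between scorers is common, so mark those nuclei together and aim to match your consensus without a bias by genotype. Rotating RAD51 by 90 degrees within a well-centered crop gives a useful estimate of chance overlap with the axes.

Capture the steps with Plugins > Macros > Record and paste them into Process > Batch > Macro, replacing the recorded prominence with your calculation. Use raw images, as saturated foci won't separate reliably, and compare genotypes with the mouse as the replicate.

If macro editing becomes tedious, CellProfiler does the same job through menus. If debris keeps being counted, train ilastik on a few representative images.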